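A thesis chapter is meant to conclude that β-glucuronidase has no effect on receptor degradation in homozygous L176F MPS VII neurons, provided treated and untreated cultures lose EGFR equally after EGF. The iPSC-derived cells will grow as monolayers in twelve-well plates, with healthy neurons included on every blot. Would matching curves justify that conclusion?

They would not. These neurons dispose of EGFR normally either way, yet fail to lose the coxsackievirus and adenovirus receptor (CAR) after stimulation, and the enzyme corrects that failure.

Add CAR blots, with and without canine adenovirus type 2 fiber knob, beside the EGF assay in healthy, patient and treated cultures. Stay with neurons, since this patient's progenitors hide the defect. Confirm clear loss in healthy cells, and limit any all-clear to the two receptors tested. Write the treatment verdict after seeing CAR.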